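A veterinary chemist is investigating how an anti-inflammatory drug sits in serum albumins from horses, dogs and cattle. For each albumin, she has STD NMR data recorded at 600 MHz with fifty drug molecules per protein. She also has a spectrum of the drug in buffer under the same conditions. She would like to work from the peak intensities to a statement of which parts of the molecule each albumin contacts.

Begin with a proton that alternates between free and bound environments. Its frequency jumps by Δω, in radians per second, at exchange rate k. For a small bound fraction p in fast exchange, these jumps add a linewidth of roughly pΔω²/(πk).

Suppose p = 0.02, k = 10,000 s⁻¹, and a nearby aromatic ring shifts the proton by 1 ppm, or about 3,800 radians per second. The line gains about 9 Hz despite the large excess. Height varies inversely with width, so a 2 Hz line falls to about a fifth of its height.

Since STD = (I_off − I_on)/I_off, and the difference is already small, it can sink into noise. Binding-site protons often have the largest shifts, so ordinary normalization can omit precisely the contacts sought.

It follows that she must first compare each albumin's unfiltered off-resonance spectrum with the free drug's. Wherever protein causes severe, selective broadening, she should forgo percentages and report both broadened and STD-positive protons as probable contacts. Exchange remains an inference, so she should check that extra drug sharpens those lines.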